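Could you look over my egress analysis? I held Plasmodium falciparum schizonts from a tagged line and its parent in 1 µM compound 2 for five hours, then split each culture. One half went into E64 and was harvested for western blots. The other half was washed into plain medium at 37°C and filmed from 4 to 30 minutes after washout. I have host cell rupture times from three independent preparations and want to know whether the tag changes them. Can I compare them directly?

Yes, you can. Timing becomes suspect when the filmed cells are in E64. Besides blocking host rupture, it can roughly double the time to vacuole rupture and poration, and it may conceal differences between lines. Your E64 went only into the blot samples, so it cannot have affected the movies.

1. Measure each rupture from the moment of washout.
2. Keep cells that had burst by the first frame, entering them as 4 minutes or earlier. Dropping them would make a fast line look slower.
3. Plot cumulative rupture for each line, and state the fraction still intact at 30 minutes.
4. Subtract the parent's median from the tagged line's median in each preparation, and report the mean of the three differences with its confidence interval.
5. If egress looks abnormal, confirm that appearance in schizonts never given a PKG inhibitor.

Labs disagree about the E64 delay, so check it with treated and untreated cells if you ever need to align those blots with the movies. Your rupture comparison can go ahead unchanged.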